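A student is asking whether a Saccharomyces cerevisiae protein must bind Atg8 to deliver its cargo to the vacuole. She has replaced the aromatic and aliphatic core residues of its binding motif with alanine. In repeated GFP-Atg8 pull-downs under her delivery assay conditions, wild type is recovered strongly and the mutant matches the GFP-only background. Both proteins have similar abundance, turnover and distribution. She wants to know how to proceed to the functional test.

Start with what the band represents. Recovered protein depends on how much was supplied, how much bait was captured and how well they associate. Thus, after background subtraction, binding can be compared as eluate/(input × recovered bait), relative to wild type.

Function, however, can draw on every ATG8 family member in the cell. Human cells have six, so a double-alanine mutant may lose LC3B and keep working through the others. That is when a deletion of the core and C-terminal flank should be built in parallel and both mutants tested across the family.

Budding yeast has only one Atg8. The student's bait therefore represents the whole family, and binding to it has already fallen to background. No untested paralog can compensate, and a deletion would add needless risk of damage.

She should proceed with the alanine mutant. She can express it, wild type and empty vector in a strain lacking her protein, using the native promoter, and measure cargo delivery with an atg8 deletion strain as a control. Failed rescue supports a requirement for binding. Full rescue suggests that the detectable interaction is dispensable under those conditions.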